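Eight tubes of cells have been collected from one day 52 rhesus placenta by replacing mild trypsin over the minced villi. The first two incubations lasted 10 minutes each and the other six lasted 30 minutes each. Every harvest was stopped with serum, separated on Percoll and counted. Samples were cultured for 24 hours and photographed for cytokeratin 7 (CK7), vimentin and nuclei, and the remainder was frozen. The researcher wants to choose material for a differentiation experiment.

Each tube holds only what came loose during its interval. If trophoblasts detach slowly, their numbers peak late, and choosing the first tubes to avoid stroma misses them.

In a tube's images, let N be the nuclei, C the CK7-positive cells and D the cells positive for both markers. Because C includes D, the desired fraction is p = (C − D)/N. Using C/N overstates it by D/N, which can be about one half in early harvests.

If a tube supplies A attached cells, it contributes A × p desired cells. Adding tubes gives:

Pool purity (%) = 100 × Σ(A × p) / ΣA.

Both A and p tend to be low in tubes 1–3 and high in tubes 4–8, while vimentin-only cells can stay rare after Percoll and plating. Therefore, start with tubes 4–8, covering minutes 50–200, and require at least 90% purity.

The release mechanism is unproven and the exact boundary uncertain. Adjust it using each tube's purity, yield, attachment and thaw recovery, ending where yield falls or vimentin-only cells rise.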